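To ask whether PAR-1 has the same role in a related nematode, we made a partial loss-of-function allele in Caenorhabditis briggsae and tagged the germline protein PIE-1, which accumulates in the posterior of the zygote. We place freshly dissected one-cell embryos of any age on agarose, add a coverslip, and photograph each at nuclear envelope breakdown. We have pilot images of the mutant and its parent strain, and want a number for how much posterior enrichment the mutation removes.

An embryo on a pad has lived through two periods, one in the uterus and one flattened under glass. Write its measured enrichment as

R = G(g) + C(g, s) + noise,

where G is the undisturbed value for genotype g, and C is the effect of compression beginning at stage s.

Subtracting strain averages recovers the difference in G only if average C is equal in both. A robust parent strain may have C near zero throughout, while a weak mutant may be disturbed when flattened during polarity establishment. Identical handling then leaves C in the answer, and mounting at assorted ages adds scatter. Photographing at a common stage does nothing to control s, and more embryos will not remove a bias. The remedy is to make s late, so that polarity is established in the uterus.

1. Ready the microscope and a 2% agarose pad, dissect in M9, and mount without pausing. Time the placement of the coverslip.
2. Inspect immediately by transmitted light, noting the lag. Keep zygotes between maternal pronuclear migration and envelope breakdown. Merely having two pronuclei does not qualify one.
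3. Discard younger and ambiguous embryos from both strains before seeing any fluorescence. Waiting cannot change their s, so dissect again when necessary.
4. Photograph the midplane at envelope breakdown, and keep any other stages separate.
5. Average over a wide axial stripe scaled to embryo length. For this posterior protein, use R = (P − B)/(A − B), with P and A from fixed posterior and anterior cytoplasmic windows and B from untagged embryos.
6. Graph R against s. If the earliest retained mutants differ in level or spread, delay the cutoff for both strains and verify with a new collection.

The sensitivity was noticed in one C. elegans par-1 mutant, so in C. briggsae this is a cheap precaution against an effect of unknown size and sign. Comparing deliberately early mounts with late ones will show whether C matters for your allele.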